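# Sortase ligation after an acidic tail: allow for a spacer

When you label or join proteins with sortase A while keeping close to the native sequence, it is tempting to attach the recognition motif directly to a disordered tail. Yet disorder does not guarantee fast ligation. With the 35-residue acidic end of the villin 4 disordered region fused to an FH8 tag, placing LPETGG directly after the terminal residues EDEED gives slow ligation that is unfinished at four hours. A spacer speeds it up, so omitting one because the tail is already flexible can cost product.

## Why it happens

The acidity next to the motif probably slows the reaction. One possible explanation is that it hinders entry of the motif's leucine into the enzyme's hydrophobic pocket. Alternatively, spacers may help regardless of charge, by giving the motif more room and a small, flexible neighbor.

## What to do

1. Inspect the residues immediately before the motif, even in a disordered tail.
2. After EDEED, insert one glycine before LPETGG for over 90% conversion within four hours, or (GGGGS)2 for complete conversion within 30 minutes. These timings hold for the villin fusion with 50 µM substrate, 10 µM heptamutant sortase (SrtA7M) and 10 mM triglycine, in 20 mM PIPES pH 6.8 and 50 mM NaCl at room temperature.
3. For another acidic tail or an existing direct fusion, check first. Use your real partner at its intended concentration. Estimate conversion at 30 minutes and four hours, by intact mass spectrometry for a small peptide partner or by SDS-PAGE for a protein partner.
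4. If conversion is too low, try a spacer first, running it beside the direct fusion. Faster ligation implicates the junction, whichever explanation is right. No gain even with (GGGGS)2 points to the enzyme, partner or conditions.

## How far it reaches

The one-glycine villin fusion also ligates to a protein partner, the diglycine-tagged villin headpiece, without an excess of that partner. But don't assume that the slowdown or the timings carry over to shorter acidic runs, neutral or basic tails, other sortase variants, different buffers or temperatures, or a partner at much less than 200-fold excess.

## When a direct fusion is still right

A direct fusion that converts well enough needs no spacer, even if its tail is acidic. A slow one is usable when partial conversion supplies enough product and you can remove unreacted substrate.

## The decision

Choose by measured conversion rather than by disorder alone. If an acidic junction is too slow, start with one glycine when native sequence matters most, and (GGGGS)2 when speed matters most.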